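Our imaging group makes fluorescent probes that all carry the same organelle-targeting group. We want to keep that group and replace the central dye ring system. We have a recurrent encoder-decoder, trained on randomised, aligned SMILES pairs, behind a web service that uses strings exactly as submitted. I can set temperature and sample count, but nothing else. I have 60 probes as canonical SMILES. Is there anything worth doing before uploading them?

Yes, rewrite each probe so that the targeting group comes first. Your decoder works from left to right, and its aligned training pairs often shared their beginnings. It is therefore likely to carry over the start of your string and make changes further along. Canonical ordering knows nothing of your aims, and could shelter the dye while exposing the targeting group. Lead with whichever fragment must survive.

Make a substructure query for that group. In RDKit, permute each probe many times with RenumberAtoms and export with canonical=False. Read _smilesAtomOutputOrder to find a version that lists the group's atoms before the others, or gets through them fastest. Check the entire group, because a string can start there and wander off.

Upload one such version per probe and request a few thousand samples at temperature 1.2. You cannot force a prefix through this service, but reordering should supply most of the benefit.

This advice rests on little evidence, so submit a few probes in both forms. Compare how often the group survives and how many distinct replacement ring systems accompany it.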